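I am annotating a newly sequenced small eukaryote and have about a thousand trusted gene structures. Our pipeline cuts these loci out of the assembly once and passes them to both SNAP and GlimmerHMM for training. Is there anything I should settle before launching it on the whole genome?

Training records are made by cutting out genes with some neighboring DNA, which teaches the finder what intergenic sequence looks like. The amount can matter as much as gene count. Long flanks may cost SNAP up to roughly ten points of exon accuracy while leaving GlimmerHMM unharmed, so one export may not suit both. Train each on identical genes with 250, 500 and 1,000 bases per side, compare exact exon matches in held-out genes, and keep each program's winner. Evidence across genomes is thin, so trust your own comparison.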